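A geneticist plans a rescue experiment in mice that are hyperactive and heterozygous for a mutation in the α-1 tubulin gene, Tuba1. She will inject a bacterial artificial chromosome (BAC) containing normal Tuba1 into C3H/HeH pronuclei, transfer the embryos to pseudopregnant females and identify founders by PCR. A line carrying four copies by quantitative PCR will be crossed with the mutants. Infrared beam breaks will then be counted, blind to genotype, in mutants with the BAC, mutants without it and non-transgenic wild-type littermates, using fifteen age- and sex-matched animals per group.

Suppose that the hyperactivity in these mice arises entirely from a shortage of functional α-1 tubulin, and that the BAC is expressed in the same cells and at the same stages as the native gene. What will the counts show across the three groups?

The rescue rests on one four-copy line, with no transgenic wild-type group, so could the BAC lower activity by itself? That would require either excess α-1 tubulin or the insertion to impair movement. Four extra gene copies are unlikely to give a proportionate excess of protein, because cells adjust tubulin synthesis to the free pool and degrade α-tubulin that lacks a β partner. The insertion will be hemizygous, leaving an intact copy of any gene it interrupts, and few such insertions alter locomotion. Neither effect is likely here, whereas the BAC supplies exactly what these mutants lack, in the right cells and throughout the developmental stages when it is needed.

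The counts should therefore show a rescue. Mutants without the BAC will remain hyperactive and break the most beams. Mutants with the BAC will break substantially fewer, with counts at or near those of their wild-type littermates.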